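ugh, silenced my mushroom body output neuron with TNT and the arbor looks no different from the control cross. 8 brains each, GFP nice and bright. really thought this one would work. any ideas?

It may well be a real negative. TNT blocks transmitter release but leaves the neuron receiving input and firing, so a normal arbor is quite plausible.

Bright GFP only vouches for the driver, though, so stain a few brains for tetanus toxin light chain and, if this MBON has a known behavioural phenotype, check that you get it. Look at pupal brains too, since many split-GAL4s switch on after the arbor has formed. If yours does, you need an earlier driver.

Eight brains can also hide a modest change, so measure dendritic and axonal volumes separately and blind in your existing stacks. If your control is inactive TNT (IMPTNT), compare both lines with GFP-only flies too, since it may retain slight activity and mask a subtle effect. If everything matches, I'd try Kir2.1 next to reduce firing itself, adding Brp-short to see whether the synapses change while the shape holds.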